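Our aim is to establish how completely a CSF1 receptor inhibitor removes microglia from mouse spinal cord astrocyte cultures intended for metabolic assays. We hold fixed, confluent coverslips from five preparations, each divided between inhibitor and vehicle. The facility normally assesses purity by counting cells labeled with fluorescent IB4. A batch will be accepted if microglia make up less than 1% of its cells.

Acceptance will depend on the number of nuclei in Iba1-positive cell bodies divided by all nuclei, counted in random fields from both groups. IB4 will serve solely to describe round, activated cells. Against confluent astrocytes, branched survivors may be indistinguishable by lectin at any threshold, allowing a contaminated batch to pass. This expectation comes from qualitative observations in rat cortical cultures and may not hold for mouse cord. We will therefore double-stain vehicle coverslips, read the lectin first, and record what percentage of branched Iba1-positive cells it identified.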